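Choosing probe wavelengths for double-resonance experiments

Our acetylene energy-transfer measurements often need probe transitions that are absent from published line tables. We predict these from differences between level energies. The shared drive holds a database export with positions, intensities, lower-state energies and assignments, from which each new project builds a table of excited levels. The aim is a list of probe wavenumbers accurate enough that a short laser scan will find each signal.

A table averaged straight from the export could send the laser many wavenumbers from resonance. An otherwise correct record can carry the wrong P/Q/R branch, which files its energy under the wrong upper J. This fault is known for one hydrogen cyanide isotopologue in one release, so measure whether acetylene has it.

1. Retrieve the parent list using the reference codes, because it provides labels for comparison. Set aside incomplete assignments.
2. Align temperature and abundance conventions, so intensities are comparable.
3. Pair records by identical lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, because these survive a branch error. Vary the limits to expose accidental pairs.
4. Count agreeing, conflicting and unmatched records. Negligible conflict justifies using the supplied labels.
5. Resolve conflicts by comparing E″ + ν with trusted, allowed levels at J″ and J″ ± 1, since energy identifies the level reached. Inspect raw records to exclude parsing faults.
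6. Amend branch and parity, retaining the originals for traceability.
7. Only now average and predict probes. Omit purely calculated positions, which relabelling cannot improve.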